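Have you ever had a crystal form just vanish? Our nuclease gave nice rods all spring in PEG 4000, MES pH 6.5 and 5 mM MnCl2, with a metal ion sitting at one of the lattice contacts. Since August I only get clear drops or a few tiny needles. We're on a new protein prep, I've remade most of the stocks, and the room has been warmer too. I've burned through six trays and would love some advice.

My best bet is that the new prep nucleates less readily, and seeding will bring the rods back. Crystal forms do vanish, and clear drops suggest you are now undersaturated or metastable.

Crush a few spring rods, even tired ones, in 50 µL of reservoir solution and make tenfold dilutions down to 1:10,000. Set one tray at the spring temperature, with PEG running from 2 percentage points below the old condition to 6 above, pairing seeded and unseeded drops. Rods only in seeded drops mean nucleation was the problem. If an intact old rod dissolves in an equilibrated drop, you need more protein or PEG.

I would check the causes in this order:

1. The prep may differ. Remeasure its concentration and compare it with any spring protein by gel and intact mass, since the old batch may have been helpfully clipped. Check A260/A280 for bound nucleic acid (clean protein is near 0.6). Gel filtration into the exact spring buffer removes extra salt, glycerol, imidazole or EDTA, while a heparin column helps with nucleic acid.

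2. The stocks may have changed, and a metal-mediated contact is sensitive to both pH and free manganese. Measure the pH of the complete reservoir, check whether the PEG lot changed, and screen fresh MnCl2 at 2, 5, 10 and 20 mM against pH 6.1 to 6.9.

3. The warmer room may have raised the solubility. Put duplicate trays in an incubator at 18 °C and in the cold room.

If you have spring materials left, the quickest diagnosis is to cross old and new protein with old and new solutions at one controlled temperature.

If these fail, a longer shot is that the contact relied on trace zinc in the old prep or stocks, since zinc generally binds histidines and carboxylates more tightly than manganese does. Try 10 µM ZnCl2 alongside the MnCl2. Anomalous data from a spring rod on both sides of the zinc edge (9.60 and 9.70 keV) would show whether zinc is at the contact.

If no rods survive, seed from the needles, though they may be another form. Failing that, seed into a broad screen with 5 mM MnCl2 present, watching for salt crystals in phosphate conditions. Freeze aliquots of any successful seed stock at −80 °C for future preps.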